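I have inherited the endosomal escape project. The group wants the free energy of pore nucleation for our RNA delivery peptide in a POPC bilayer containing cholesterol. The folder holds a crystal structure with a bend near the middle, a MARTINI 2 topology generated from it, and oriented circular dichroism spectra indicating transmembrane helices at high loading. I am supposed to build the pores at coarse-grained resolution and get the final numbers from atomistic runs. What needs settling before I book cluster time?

The topology comes first. If it copied that bend as a turn, helical dihedral restraints are missing there, and even one such residue lets a peptide double over as it enters the pore. Those U shapes support the pore poorly and can need microseconds to open out. My short atomistic runs would inherit them and could come out tens of kJ/mol higher while looking converged. The spectra indicate spanning helices, so I will regenerate the topology with all residues helical. The peptide can still bend once it is atomistic.

Then I need to do the following.

1. I will define ξ as the smoothed fraction of slices in a transmembrane cylinder containing water or phosphates. Slices will be 0.2 nm in MARTINI and 0.1 nm atomistically, with their number set so a flat, bare bilayer reads about 0.2.
2. With peptides adsorbed on one leaflet, I will pull to 0.7 over 50 ns at 30,000 kJ/mol and wait 5 µs. Cholesterol makes that wait especially important. If nothing lines the defect, I will restart 0.025 higher.
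3. I will move to 1 in increments of about 0.1, spending 500 ns at each.
4. I will take windows every 0.05 through 0.7 and every 0.025 afterward, equilibrate each for 500 ns, and backmap.
5. Atomistic windows get about 50 ns, at 5,000 kJ/mol through 0.7 and 10,000 above. I will drop the first 10 ns before weighted histogram analysis. I need three full replicas and a peptide-free control.

On both sides of backmapping, I will tally spanning and doubled-over peptides. Tilts should settle, and the profile should flatten where lining starts.

This default comes from one peptide and one force-field pairing, without experimentally validated energies, and other groups report mixed outcomes. If the allocation allows, I will run the hinged version as a separately reported check.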